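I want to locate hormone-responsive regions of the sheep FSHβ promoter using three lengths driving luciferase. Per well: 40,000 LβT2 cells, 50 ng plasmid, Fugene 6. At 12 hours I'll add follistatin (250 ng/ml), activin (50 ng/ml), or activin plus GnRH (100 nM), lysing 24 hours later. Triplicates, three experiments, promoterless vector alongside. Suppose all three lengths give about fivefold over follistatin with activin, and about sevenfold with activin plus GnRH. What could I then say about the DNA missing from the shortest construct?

I picture an LβT2 cell taking up plasmid and spending twelve hours exposed to its own activin. If follistatin arrives, that signal fades, and since ordinary luciferase lasts only a few hours in cells, little of the early enzyme remains at lysis. If activin arrives, Smads respond within an hour and have a full day to drive the reporter. The fivefold ratio therefore fairly compares stimulated and suppressed states.

Could the cell hit a ceiling that makes all three constructs look alike? Fifty nanograms is a modest dose, and FSHβ is a weak promoter, unlikely to exhaust the expression machinery or saturate a luminometer. The rise to sevenfold with GnRH also shows headroom above the activin response. Activin may nearly saturate its receptors, but a promoter lacking an important element should still respond less.

With GnRH, the cell receives one large dose instead of the pulses it would meet in an animal. It signals strongly at first and then adapts downstream of the receptor, so some early luciferase will have decayed by 24 hours. The added effect is only 7/5, or 1.4-fold. All constructs experience the same exposure, so the comparison holds, but it says little about partial losses of GnRH responsiveness or about sensing pulse frequency.

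I would say that the missing DNA is not required for the roughly fivefold activin response, or for the modest further increase with sustained GnRH, in transiently transfected LβT2 cells. Provided the promoterless vector stays essentially flat, the shortest construct contains enough sequence for both, and that is where I would make the next deletions or point mutations. The missing DNA could still hold redundant elements, affect basal expression or matter in native chromatin in the animal, so I would call it dispensable for these responses in this assay.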